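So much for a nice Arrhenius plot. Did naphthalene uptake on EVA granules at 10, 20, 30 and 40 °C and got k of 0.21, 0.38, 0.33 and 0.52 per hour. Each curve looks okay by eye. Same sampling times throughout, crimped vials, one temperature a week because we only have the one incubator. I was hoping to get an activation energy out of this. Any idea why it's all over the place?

My best bet is ordinary uncertainty in k plus week-to-week variation, which your design can't separate from temperature. Only the 20 and 30 °C values are out of order, and errors of about 20% would explain that. Your numbers give roughly 19 kJ/mol with a standard error of 7, so the 95% interval still includes zero.

I'd check these in order:

1. The fits may be poorly constrained or biased. With half-times of 1.3 to 3.3 hours, a fixed schedule can miss the early rise when warm or the plateau when cold, and k then trades off against the fitted plateau. Refit the untransformed data with confidence intervals. If you forced a single exponential through zero, fast early diffusion can also inflate k, possibly by a different amount at each temperature, even when the curve looks fine. Try q = qe − (qe − q0)exp(−kt) with q0 free and the (0,0) point omitted, and see whether k shifts. If residuals show a pattern, try a spherical diffusion model.

2. Something may have changed between weeks, such as stock strength, granule size or shaking. Compare time-zero concentrations, then use one sieved batch, fresh checked stock and a fixed shaker speed. Let the vials reach temperature before spiking.

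3. Naphthalene may be escaping into headspace or septa, which looks like uptake if you only measure the water. Use nearly full vials with PTFE-faced septa, sacrifice one per time point, and include polymer-free controls.

4. Your k may include a partitioning effect. If the water is substantially depleted, it depends on the partition coefficient and solid-to-water ratio too. Fit a finite-bath model and use the diffusion coefficients for the Arrhenius plot.

After refitting, the quickest test is to repeat 20 and 30 °C in triplicate. Wide scatter within a week points to sampling or fitting, while tight replicates that disagree with the old values point to a week effect.

For a full rerun, randomise the temperature order and sample from the first few minutes to 48 hours. A weekly reference set in an insulated bath at a fixed temperature will reveal drift. If 40 °C then falls off the line, replace it with 25 °C, since some EVA grades begin melting around 40 °C.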